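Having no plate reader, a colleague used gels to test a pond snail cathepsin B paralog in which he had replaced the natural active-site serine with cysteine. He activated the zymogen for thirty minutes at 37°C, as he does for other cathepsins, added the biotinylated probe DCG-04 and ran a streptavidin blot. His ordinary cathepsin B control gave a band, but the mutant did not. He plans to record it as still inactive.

The blank lane cannot support that conclusion. A repaired paralog keeps other substitutions that may hinder binding of E-64 and of DCG-04, which is derived from it. The enzyme could also have destroyed itself during the warm activation. Evidence for these explanations is limited, so he should follow the mutant's own band on a stained gel.

He should repeat the experiment with protein digestion as the readout and the unmutated parent treated identically. Both go onto immobilized pepsin at pH 4 and room temperature, with several samples taken in the first five minutes and a few later. After adding 10 µM pepstatin A and removing the beads, he should immediately add a substrate such as casein with 2 mM DTT, trying several pH values around 6. Substrate-only, pepsin-only, zymogen and active-relative lanes complete the gel.

Reproducible digestion that increases with processing and enzyme amount indicates rescue, provided the mock and a surviving, processed parent leave the substrate intact. A fresh batch helps exclude contamination. That verdict would hold even if the blot stayed empty.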